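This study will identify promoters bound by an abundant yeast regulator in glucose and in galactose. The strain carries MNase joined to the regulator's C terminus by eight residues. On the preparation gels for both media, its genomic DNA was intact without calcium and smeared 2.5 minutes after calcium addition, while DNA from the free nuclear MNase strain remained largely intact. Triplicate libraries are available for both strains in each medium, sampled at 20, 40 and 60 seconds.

The existing strain and libraries will be used. A short linker is a concern when the tagged terminus lies far enough from DNA that the nuclease may be unable to reach it. This fusion cuts in response to calcium, well ahead of the free enzyme and in both media, so there is no reason to rebuild it.

Reads will be aligned and fragment ends counted at each base. Counts will be multiplied by genome size and divided by the number of mapped fragments. The equally normalised free MNase track from the same medium and time will then be subtracted.

We will select one digestion time for both media, using signal over background at known sites. Promoters will be called bound when enrichment is reproducible across replicates, and the calls will be checked for the regulator's motif. The average profile around strong, isolated, oriented motifs will guide the grouping of nearby peaks into sites.

Finally, we will compare promoter signals between media using the replicate variation, and report differences with the false discovery rate controlled at 5%.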